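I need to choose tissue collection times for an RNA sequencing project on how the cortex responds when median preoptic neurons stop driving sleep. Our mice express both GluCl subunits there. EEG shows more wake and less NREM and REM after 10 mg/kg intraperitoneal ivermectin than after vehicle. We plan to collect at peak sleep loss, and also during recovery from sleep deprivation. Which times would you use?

Postpone collection until you know that the sleep loss comes from those neurons. Ivermectin at 10 mg/kg can itself raise wakefulness and suppress both sleep stages, so you might time the whole project to a drug side effect and then sequence its consequences. For now, record only that your result resembles ivermectin's own action. The neurons' role remains open.

1. Generate a comparison cohort with the same surgery and only the β subunit, which cannot form a working channel.
2. Find a dose that leaves their sleep alone. Take a 24-hour EEG/EMG baseline and follow each candidate for 48 hours or more, beginning with 5 mg/kg. Discard any dose that moves wake, NREM or REM, and require confidence intervals that exclude a loss worth sequencing.
3. Demonstrate silencing at that dose on day two, using electrophysiology or c-Fos with a cell-type marker. Expect a tight margin, as 2.5 mg/kg can fail to affect sleep even with the complete channel.
4. Administer vehicle first and ivermectin second to both cohorts at one circadian time. Record for four days and examine every light and dark phase individually, because silencing may show only from the second day and only in darkness.
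5. For each phase, calculate (ivermectin − vehicle) in two-subunit mice minus (ivermectin − vehicle) in β-only mice, and test the group × treatment interaction.
6. Run the drug-treated controls through sleep deprivation too, since normal baseline sleep does not guarantee normal recovery.

If step 5 reveals an effect, collect where it peaks, taking matched tissue from both cohorts.

The suggested doses rest on little evidence, limited to dopamine neurons and propylene glycol vehicle. Use steps 2 and 3 to establish them for your cells, strain and formulation. No correction factor exists that would let you choose times from your present curves.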